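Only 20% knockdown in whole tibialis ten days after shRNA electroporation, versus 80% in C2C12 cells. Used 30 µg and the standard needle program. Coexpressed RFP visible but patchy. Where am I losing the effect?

You're most likely losing it to dilution by untransfected fibers. If a quarter of the muscle is transfected and those fibers have 80% knockdown, the whole muscle shows exactly 20%, which fits your patchy RFP.

To check, measure the RFP-positive share of the cross-sectional area at a few levels, fixing the tissue first because soluble RFP leaks from unfixed sections. Then compare the target in red and neighboring negative fibers by immunostaining, or dissect bright and dark bundles for qPCR. Include red fibers from a scrambled control.

If red fibers show strong knockdown, improve coverage. Inject about 30 µL of hyaluronidase at 0.4 U/µL two hours beforehand, then deliver your 30 µg in 30 µL saline slowly along the muscle's length. Plate electrodes with gel usually cover the tibialis more evenly than needles. Start with eight 20 ms pulses at 175 to 200 V/cm and 1 Hz. More DNA alone is unlikely to help much.

If red fibers show weak knockdown, compare mRNA with protein. Low mRNA with persistent protein suggests slow turnover, so harvest at three weeks. If neither falls, try another hairpin or promoter. If coverage and fiber knockdown both look good, the remaining signal probably comes from fibroblasts, vessels or infiltrating immune cells.

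Should coverage stay patchy, you can still measure fiber size or protein localization in the red fibers alone. For whole-muscle force or biochemistry, I'd switch to intramuscular AAV6 or AAV9 and allow three to four weeks.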